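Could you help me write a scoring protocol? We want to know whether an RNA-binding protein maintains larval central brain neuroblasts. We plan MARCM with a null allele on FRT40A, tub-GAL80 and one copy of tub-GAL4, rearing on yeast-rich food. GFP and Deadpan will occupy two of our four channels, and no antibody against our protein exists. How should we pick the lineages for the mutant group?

The tempting rule is to take everything green, which makes membership rest on one indirect sign. Whenever an unexpected population shares such a sign, its behaviour is ascribed to the intended one. An anti-CD4 antibody meant to remove helper T cells can also slow a myeloma, probably because the tumour bears CD4, and so obscure what the T cells do.

Here the unexpected population is known. Central brain neuroblasts frequently stop expressing tub-GAL80 without losing it, probably epigenetically, and their progeny inherit the state. These green lineages keep a working copy of your gene, so they would make the protein look less necessary than it is. Rich food can increase their number.

Lacking an antibody, put a GAL4-independent marker, such as ubiquitin-driven RFP, distal to the FRT on the GAL80 arm, and image it in a spare channel. Accept only green lineages that have lost it, deciding with the Deadpan channel hidden. Alongside, count clones per lobe in siblings given no heat shock, matching food, age and temperature. Report that background and the number rejected, and never discard a clone simply because its neuroblast looks healthy.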